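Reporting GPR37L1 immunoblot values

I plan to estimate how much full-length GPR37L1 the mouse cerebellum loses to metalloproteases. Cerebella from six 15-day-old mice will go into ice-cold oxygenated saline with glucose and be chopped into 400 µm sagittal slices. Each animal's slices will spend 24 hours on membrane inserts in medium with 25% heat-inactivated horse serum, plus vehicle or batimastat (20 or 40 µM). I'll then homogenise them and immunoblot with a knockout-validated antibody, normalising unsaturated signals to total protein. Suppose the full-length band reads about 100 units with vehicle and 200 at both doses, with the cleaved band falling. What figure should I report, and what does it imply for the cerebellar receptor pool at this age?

Vehicle slices hold half as much full-length receptor as treated slices, and the matching doses and falling cleaved band support metalloprotease cleavage. Both arms share the slicing, but injury and 24 hours in serum can alter glial receptor expression and activate the very proteases batimastat blocks, so that effect does not cancel. Without a starting value, you also cannot tell whether batimastat preserved existing receptor or let new receptor accumulate.

Report a twofold increase with batimastat, or 50% less full-length receptor with vehicle, in cultured slices. This does not show that the intact cerebellum loses half its pool. To assess that pool, blot both forms in freshly frozen 15-day cerebellum alongside the slices.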